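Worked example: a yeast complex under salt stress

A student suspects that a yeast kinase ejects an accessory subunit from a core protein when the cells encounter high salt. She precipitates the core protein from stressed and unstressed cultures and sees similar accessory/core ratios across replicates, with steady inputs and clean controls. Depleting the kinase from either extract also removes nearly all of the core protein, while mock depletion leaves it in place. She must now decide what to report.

She should report that salt causes no substantial loss of the accessory subunit under these conditions.

Before accepting such a result, it is sensible to ask what share of the precipitated material was in contact with the kinase. If that share is around one percent, even complete disassembly within it barely alters the total. The remedy in that case is to isolate the kinase and measure the ratio of the subunits accompanying it.

The depletion settles this question. Because the core protein leaves the extract along with the kinase, almost all of it is kinase-bound, both before and after stress. Ejection from half of the bound complexes would thus cut her ratio roughly in half, which a properly exposed blot can reveal. Switching bait would offer no enrichment.

She can finish the analysis in the standard way by confirming that the bands are unsaturated, subtracting background, dividing accessory signal by core signal, and reporting the stressed value relative to the unstressed value with its uncertainty. Only effects within that uncertainty remain unresolved by the blot.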